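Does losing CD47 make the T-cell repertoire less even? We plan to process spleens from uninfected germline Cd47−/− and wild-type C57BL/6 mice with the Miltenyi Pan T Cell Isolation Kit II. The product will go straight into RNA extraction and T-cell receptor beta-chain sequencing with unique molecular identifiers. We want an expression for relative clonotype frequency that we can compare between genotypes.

Divide each clonotype's molecule count by the total count of productive, rearranged receptor molecules in the same sample. The reason this works follows from where the molecules originate.

1. Let a preparation contain N cells, of which a fraction f are T cells. The value of f can differ by genotype. Immature NK cells lack the markers through which the kit removes NK cells, and CD47-deficient spleens supply more of them.

2. Let clonotype i make up a fraction p(i) of the T cells. The tube then holds N × f × p(i) cells of that clonotype.

3. Assume, as is usual for RNA-based repertoires, that clonotypes yield about the same average number k of captured receptor molecules per cell. NK cells contribute no rearranged receptors, so the expected count is m(i) = k × N × f × p(i), with no NK term.

4. Sum over all clonotypes. Because their fractions add to one, the total is M = k × N × f.

5. Divide to obtain m(i)/M = p(i). Both the cell count and the purity have canceled.

Purity would matter if these preparations went into anti-CD3/CD28 cultures for a bulk proliferation measurement. Equal total counts would give unequal T-cell inputs, and NK1.1+ cells would add their own division, more so in knockout wells. That experiment needs CD3, CD4, CD8 and NK1.1 staining before and after culture, matched T-cell inputs and an NK1.1-negative T-cell gate. Here the cells are lysed immediately, and only rearranged receptors are counted.

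In practice, collapse reads by molecular identifier, retain productive rearrangements, group them into clonotypes and calculate m(i)/M for each mouse. Subsample to a common molecule count before comparing evenness, as in any repertoire analysis, and treat each mouse as one replicate. Kit purity is enough, so sequence the product as planned.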